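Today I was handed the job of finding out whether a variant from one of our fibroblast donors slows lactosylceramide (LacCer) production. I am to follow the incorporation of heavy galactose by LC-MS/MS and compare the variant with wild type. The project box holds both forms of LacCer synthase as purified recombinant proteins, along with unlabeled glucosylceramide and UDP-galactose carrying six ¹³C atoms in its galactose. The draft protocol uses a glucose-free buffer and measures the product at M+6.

The usual approach is to leave out unlabeled sugar and look for one heavy hexose, and its flaw appears in living fibroblasts. Those cells reportedly label much worse when glucose falls from 25 mM to low or zero levels, probably because they need it for energy and building materials. They also epimerize UDP-galactose to UDP-glucose, which puts most labeled LacCer at M+12.

My reactions, though, contain purified enzyme. There is no cell to feed, and I supply both substrates ready-made. Nothing in the tube epimerizes the donor or builds new glucosylceramide, so the glucose residue stays unlabeled. Each product molecule gains exactly one heavy galactose. The draft is right, and I'll follow it.

1. I'll prepare the glucose-free buffer with the manganese the enzyme needs, and disperse the glucosylceramide with the same amount of detergent in every tube.
2. I'll use equal amounts of variant and wild-type protein in replicate reactions, with blanks that lack either enzyme or acceptor.
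3. I'll start each reaction with the same concentration of labeled donor, adding no unlabeled UDP-galactose, and incubate at 37 °C.
4. At several early times, I'll quench aliquots in organic solvent and extract them with an internal standard whose mass does not overlap the product.
5. I'll set the singly charged precursor to the unlabeled LacCer m/z plus 6.02. For a species normally at 862.6, that means 868.6. I'll watch the unlabeled channel for background as well.
6. I'll convert the peak area ratios to amounts with a calibration curve, plot amount against time, and divide the initial slope by the amount of enzyme.

Before comparing the proteins, I need to see clean blanks and product that rises in proportion to both time and enzyme. If the curves flatten, I'll shorten the incubation or use less protein. The ratio of the two M+6 rates will then give the variant's relative activity under these conditions.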